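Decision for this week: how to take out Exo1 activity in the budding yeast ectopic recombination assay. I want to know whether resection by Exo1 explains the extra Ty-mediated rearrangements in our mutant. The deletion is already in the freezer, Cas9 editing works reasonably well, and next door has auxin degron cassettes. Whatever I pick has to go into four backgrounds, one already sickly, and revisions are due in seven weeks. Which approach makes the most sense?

Use the deletion in all four backgrounds. It is the quickest route and gives a complete null. Amplify the marked allele from your freezer strain with about 300 bp of flank on each side, transform, and confirm both junctions and loss of the coding sequence. Keep two or three independent isolates of each.

In parallel, use Cas9 to make nuclease-deficient exo1-D173A in just the wild type and your key mutant. Exo1 also has a structural role in mismatch repair, which could affect recombination between diverged Ty elements, so reviewers may want this allele. I would skip the degron, because residual protein would make a negative result ambiguous.

For the sickly background, delete one copy in a diploid and dissect tetrads, which exposes synthetic lethality and limits suppressors. Take particular care with rad27, sgs1, sae2 or MRX defects. Only if that double is inviable would I borrow the degron.

Allow two weeks for construction and three for fluctuation assays, including the exo1 single mutant, leaving two spare. If both alleles remove the excess rearrangements, that supports Exo1 resection as the cause. Suppression by the deletion alone suggests a structural role. If neither suppresses, Exo1 is dispensable, but resection by Sgs1 and Dna2 could still be responsible.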